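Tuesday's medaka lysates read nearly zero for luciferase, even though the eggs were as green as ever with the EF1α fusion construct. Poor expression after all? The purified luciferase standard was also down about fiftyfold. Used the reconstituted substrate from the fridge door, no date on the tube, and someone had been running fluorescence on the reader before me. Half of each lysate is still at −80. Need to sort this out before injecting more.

Probably not. The purified standard fell fiftyfold too, so the assay failed, and the green eggs show that the fusion is being expressed.

- Dead substrate is the likeliest cause, because reconstituted reagent loses activity in the fridge. Make a fresh batch, and store dated, single-use aliquots in the dark at −80 °C.
- The reader may still have been set up for fluorescence. Load your luminescence protocol and check for an open emission path, the right optics, and your usual gain and integration time. Tuesday's data file may show the settings used.
- The standard itself could have gone off, but that wouldn't explain the lysates, so suspect it only if the other two check out.

Leave the lysates frozen for now. Check the settings, then read a fresh dilution of standard with old and fresh substrate side by side, plus blanks, in a white plate at room temperature. If only fresh substrate works, bin the old tube. If both work, it was probably the settings. If neither does, try new enzyme and then another reader.

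Once the standard is back to normal, thaw the lysates on ice and assay them straight away. If they're still low, spike standard into one to check for inhibition. You probably won't need to repeat the injections.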